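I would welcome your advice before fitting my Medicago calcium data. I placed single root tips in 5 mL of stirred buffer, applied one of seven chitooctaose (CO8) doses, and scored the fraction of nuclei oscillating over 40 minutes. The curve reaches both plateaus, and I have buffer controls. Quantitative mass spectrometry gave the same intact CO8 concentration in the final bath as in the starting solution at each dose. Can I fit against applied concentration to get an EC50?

Your CO8 concentration was unchanged at the end of recording, so the applied dose represents the exposure. In small volumes, Medicago chitinases can break down about half within 10 minutes. That calls for 1 mM acetazolamide, given 30 minutes ahead and kept with the CO8, to slow the loss, strengthen oxidative bursts and make calcium responses faster and more sensitive. Your baths show negligible loss, so you need no inhibitor.

Go ahead and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h). Check the baseline against your buffer controls, and report the EC50 with its confidence interval, treating roots as replicates.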